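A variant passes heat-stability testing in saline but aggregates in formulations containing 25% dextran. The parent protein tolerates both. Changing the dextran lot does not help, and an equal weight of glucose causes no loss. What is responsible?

The most likely cause is macromolecular crowding acting on a variant that is more prone to self-association. At 25%, dextran excludes protein from much of the solution, favouring states that take up less room, including oligomers and aggregates. A variant can therefore match its parent when heated in saline yet be clearly less stable when crowded. Glucose has similar chemistry but is too small to crowd in the same way, and the second lot makes a batch contaminant unlikely.

My first bet is that the mutation has created a sticky surface patch or reduced charge repulsion, so the folded protein associates. The second possibility is that the variant more often visits a partly unfolded state, which crowding drives into aggregates. A heat test in dilute saline could miss either. Direct binding to dextran is a distant third.

To separate these, run variant and parent in 0, 5, 10, 15, 20 and 25% dextran at two or three protein concentrations, with a matching Ficoll 70 series. Keep pH and salt constant, and measure turbidity and soluble protein after spinning, allowing longer spins for the viscous samples. Aggregation in both polymers supports crowding, whereas an effect confined to dextran, especially at low concentrations, suggests binding. Then dilute the cloudy samples into saline. Rapid clearing with full activity points to association of folded protein, while persistent aggregates favour partial unfolding. Look under a microscope too, as round droplets indicate phase separation.

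For association of folded protein, move the pH at least one unit from the isoelectric point, screen 50 to 300 mM salt, and try 50 to 100 mM arginine glutamate. For partial unfolding, try 5 to 10% sucrose or trehalose, or a known ligand. For dextran binding, switch polymers. Lowering the protein or dextran concentration should help in any of these cases.

If the formulation is fixed, revert the mutation or try a polar or charged residue there. Screen future variants in the full formulation at the intended protein concentration. For the heat test, run variant and parent side by side with and without 25% dextran, and compare the soluble protein remaining against unheated controls in the same medium. Look for a gap between them that opens or widens in dextran, and confirm that the test flags this variant before relying on it.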